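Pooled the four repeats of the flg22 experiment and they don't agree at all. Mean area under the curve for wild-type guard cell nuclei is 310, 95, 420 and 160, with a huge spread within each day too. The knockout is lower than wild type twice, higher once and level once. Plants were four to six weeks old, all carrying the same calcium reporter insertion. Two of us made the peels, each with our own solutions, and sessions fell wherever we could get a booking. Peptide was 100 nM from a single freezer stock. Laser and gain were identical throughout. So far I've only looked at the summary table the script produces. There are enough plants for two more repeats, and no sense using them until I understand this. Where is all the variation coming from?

I suspect peel preparation and solutions, but I need to see the raw traces before using more plants.

1. Different hands and solutions could leave cells stressed or already spiking. Even 20 µM CaCl₂ in opening buffer can drive nuclear fluctuations. I'll compare recipes and baselines by operator, then standardise on one peeler, shared solutions and a fixed recovery. If omitting CaCl₂ quiets restless baselines, I'll open in full buffer and record a short baseline without it. Since flg22 needs external calcium, I'd restore it with the peptide and compare against calcium alone.
2. The script could be integrating drift, dead cells or a bad baseline. I'll check the highest and lowest traces against their movies, then rerun with identical windows.
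3. Time of day and age could shift responsiveness. I'll sort by both, then book matching slots with five-week-old plants.
4. Dilute flg22 sticks to plastic, so I'll dilute freshly in low-binding tubes.

If a small wild-type pilot agrees across two days, I'll run both repeats with genotypes interleaved, comparing plant means within days. The knockout remains unresolved.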